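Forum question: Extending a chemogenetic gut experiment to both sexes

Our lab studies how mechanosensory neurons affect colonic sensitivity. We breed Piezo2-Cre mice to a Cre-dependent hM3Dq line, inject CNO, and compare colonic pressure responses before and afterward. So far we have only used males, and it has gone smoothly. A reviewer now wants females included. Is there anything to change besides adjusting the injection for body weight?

Best answer: Yes, you need different mice. Doses your males tolerate can kill females of that cross. Even a hundredfold reduction leaves you around the threshold for labored breathing, and intrathecal CNO also causes dyspnea. No safe, effective dose is established, so limit where the receptor is expressed.

Use Piezo2-Cre animals lacking the hM3Dq allele. Mix about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry with 20 µL of saline and inject four sites in the colonic muscle wall, over a 1 cm stretch about 3 cm from the anus. Stay clear of the lumen and vessels. After two months, record a baseline, give 2 mg/kg CNO intraperitoneally, and repeat the recording within one to two hours, watching breathing throughout. Afterward, check that T13–L2 and L6 ganglia are labeled and L4 is not.

Prepare males identically as positive controls and test the sex-by-treatment interaction. Females may not sensitize even with verified expression, which is no reason by itself to increase CNO. This rests on one laboratory's work, so pilot the labeling and timing.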